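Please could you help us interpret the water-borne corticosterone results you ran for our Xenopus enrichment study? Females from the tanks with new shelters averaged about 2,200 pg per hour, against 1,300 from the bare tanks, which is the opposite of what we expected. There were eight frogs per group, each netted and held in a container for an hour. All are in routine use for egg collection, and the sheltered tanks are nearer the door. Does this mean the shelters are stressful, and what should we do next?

No, these results do not show that the shelters are stressful. Shelter and door position changed together, and if each group came from only a few tanks, you have fewer independent replicates than eight frogs suggests.

We would consider these explanations, in order:

1. Traffic, vibration and light near the door may raise corticosterone. Spread both treatments evenly across positions.
2. Netting and confinement contribute to the reading, and sheltered frogs may take longer to catch. Standardise and record capture time, and alternate groups at the same time of day.
3. Recent ovulation or larger body size could raise release. Check your egg collection records, match groups for rest period and adjust for body mass.
4. New shelters may cause a temporary response. Allow three to four weeks for settling.

First, plot the existing values by tank, sampling order and days since hCG, which may reveal one unusual tank or a few recently used females.

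Then swap the shelters to the bare tanks, leaving the frogs where they are, and resample after four weeks without egg collection. If the high values stay by the door, position or those particular frogs are responsible. If they follow the shelters, check for crowding or rough edges and try another design.

Keep providing shelters meanwhile, and record their use, feeding and weight, since corticosterone alone is a weak measure of welfare.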